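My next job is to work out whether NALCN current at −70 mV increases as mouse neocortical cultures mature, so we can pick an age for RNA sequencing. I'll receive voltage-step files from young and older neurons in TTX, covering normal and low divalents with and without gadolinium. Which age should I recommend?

I can't rank ages by resting current alone. In such cultures the Gd³⁺-sensitive low-divalent response reverses near −60 mV, so smallness at rest needn't mean little NALCN.

I'll plot that response against voltage at each age. Wherever it reverses well below 0 mV, I'll put 0.7 times its −100 mV value beside the resting value. That assumes pure, ohmic NALCN and could miss in either direction. I need stable seals, plus a conductance plateau without decay at the most negative steps. If those hold, I'll recommend an age pending knockdown confirmation. Otherwise, I'll report the comparison as unresolved.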